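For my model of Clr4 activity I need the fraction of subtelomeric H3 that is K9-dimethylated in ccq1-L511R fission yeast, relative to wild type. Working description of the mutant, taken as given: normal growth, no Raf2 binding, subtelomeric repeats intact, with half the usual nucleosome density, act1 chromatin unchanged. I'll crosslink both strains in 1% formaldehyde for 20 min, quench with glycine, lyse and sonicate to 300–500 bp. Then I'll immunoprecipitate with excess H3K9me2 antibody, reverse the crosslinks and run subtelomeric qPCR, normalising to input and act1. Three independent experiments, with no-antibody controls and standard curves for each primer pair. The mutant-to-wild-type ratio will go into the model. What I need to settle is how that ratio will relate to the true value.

Let's write down what we want, which is dimethylated H3 divided by total H3, and see what each step delivers. Formaldehyde fixes histones to DNA, but it also reacts with lysines and can obscure tail epitopes. Glycine stops that reaction. Both strains get the same treatment, so these effects should largely cancel. Sonication may break the mutant's more open chromatin more readily, but with matched fragment sizes and inputs, that should be a modest effect.

Now we add antibody and beads, and then discard the protein during crosslink reversal and cleanup. The qPCR counts DNA that was attached to the mark. Input corrects for the amount of DNA, and act1 corrects for sample handling, but neither counts subtelomeric H3. Our signal is therefore roughly methylated fraction multiplied by nucleosome density. With half the nucleosomes, the mutant could have an unchanged methylated fraction and still read about 0.5. The model would wrongly attribute that loss to Clr4.

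Can we just double the result? Excess antibody complicates that, because a 300–500 bp fragment carries about two or three nucleosomes in wild type, and one captured tail recovers the whole fragment. If marks are dense and capture is efficient, halving the nucleosomes costs less than half the signal. If capture per tail is inefficient, as is common in crosslinked ChIP, the response is close to proportional.

So we should expect the ratio to underestimate the true value, probably by about twofold, with a true 0.4 reading near 0.2. We should run a total H3 ChIP from the same chromatin, using a modification-insensitive C-terminal antibody, and subtract background from both. The model should receive subtelomeric H3K9me2/H3 in the mutant divided by H3K9me2/H3 in wild type. Digesting to mononucleosomes would reduce the remaining fragment effect, and doubling the present ratio is only a rough stopgap.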